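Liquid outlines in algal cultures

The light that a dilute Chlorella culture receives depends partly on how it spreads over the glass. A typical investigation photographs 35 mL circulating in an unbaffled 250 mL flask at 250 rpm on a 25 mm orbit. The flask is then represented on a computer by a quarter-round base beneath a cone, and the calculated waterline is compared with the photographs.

A quick calculation on this shape can put the crest and trailing waterline up to roughly 15 mm too low and give the tail a spurious shoulder, though the size at any given setting is uncertain. The cause is the slight corner where base meets cone, whose influence far exceeds its submillimetre offset. Adjusting wetting or resolving the film helps little. Instead, make the join tangent. For corner radius r, maximum inner radius R and cone angle α from vertical, sweep the arc through 90° + α, ending at height r(1 + sin α) and radius R − r(1 − cos α).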